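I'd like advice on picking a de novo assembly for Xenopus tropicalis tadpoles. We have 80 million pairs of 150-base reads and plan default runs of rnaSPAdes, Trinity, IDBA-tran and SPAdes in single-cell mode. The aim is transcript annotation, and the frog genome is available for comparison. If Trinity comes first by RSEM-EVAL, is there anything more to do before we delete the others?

Your assemblies will be pieced together from reads much shorter than the transcripts, and each program will leave its own mix of whole genes, fragments and duplicates. In model animals, RSEM-EVAL forgives heavy duplication in a complete assembly, whereas TransRate forgives fragmentation in a lean one. Their rankings run nearly opposite on average, so one score alone largely dictates what you keep. RSEM-EVAL tends toward Trinity and rnaSPAdes, and TransRate toward IDBA-tran and the genome assembler SPAdes.

Different labs get different results, though, so test your four. Filter each at 200 bases, run both scores on identical reads, and see whether either winner drops far down the other ranking.

Next, run rnaQUAST against the annotated genome to count genes almost fully covered by one contig. Look at its false joins too, because neither score reliably screens them out. Judge redundancy by comparing duplicated BUSCOs and the uncovered-base fraction from TransRate.

Publish both scores. Keep Trinity if it leads both, and if the scores split, try annotating whichever highly complete candidate carries the least redundancy.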